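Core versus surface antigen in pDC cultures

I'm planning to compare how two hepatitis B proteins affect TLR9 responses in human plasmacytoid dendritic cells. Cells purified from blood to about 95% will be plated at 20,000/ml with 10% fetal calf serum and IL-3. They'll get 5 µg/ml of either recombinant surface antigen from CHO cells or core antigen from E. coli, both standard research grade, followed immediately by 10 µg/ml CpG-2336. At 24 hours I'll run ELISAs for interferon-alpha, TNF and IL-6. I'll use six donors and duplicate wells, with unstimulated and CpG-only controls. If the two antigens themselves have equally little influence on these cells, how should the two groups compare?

CpG-2336 is a class A oligonucleotide that activates endosomal TLR9 in plasmacytoid dendritic cells, producing abundant interferon-alpha and smaller amounts of TNF and IL-6. At 10 µg/ml it is a strong stimulus and should dominate these cultures.

Core antigen made in E. coli may carry more endotoxin than surface antigen made in CHO cells, which raises the question of a false difference between them. For that to happen, enough cells would have to respond to it. Human pDCs have little or no functional TLR4, so the response would depend on contaminating monocytes or conventional dendritic cells. At 95% purity, all contaminants together amount to about 1,000 cells/ml, or 200 in a 200 µl well, and only some will be responsive. As a rough estimate, they might add a few to a few tens of pg/ml of IL-6 or TNF. That could be detectable over an unstimulated baseline, but should be small against the CpG response and its variation. So few cells are also unlikely to release enough IL-10 to suppress interferon appreciably.

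The two groups should therefore look alike, and both should resemble CpG alone. Expect interferon-alpha in the ng/ml range, lower but clearly induced TNF and IL-6, and little of any of them in unstimulated wells. Absolute levels may differ severalfold between donors, so average the duplicates and compare each antigen with the same donor's CpG-only value. Those ratios should cluster around one.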